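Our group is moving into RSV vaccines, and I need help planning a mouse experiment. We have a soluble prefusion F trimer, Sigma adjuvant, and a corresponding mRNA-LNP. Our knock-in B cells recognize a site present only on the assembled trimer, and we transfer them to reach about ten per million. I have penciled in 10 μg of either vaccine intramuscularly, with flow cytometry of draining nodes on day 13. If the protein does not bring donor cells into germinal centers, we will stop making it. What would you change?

Do not let that decision rest on intramuscular protein alone. Test it intraperitoneally, analyze the spleen, and keep your present protein arm as a control for route.

My concern comes from soluble HIV Env apex trimer in Sigma adjuvant, which can appear inert in muscle even though an identical intraperitoneal dose primes rare precursors. Your epitope also depends on an intact trimer, so identical injection sites could cost you a useful protein. The evidence covers one trimer and one adjuvant, and structural damage is only a suspected explanation. F may work well in muscle, which running both routes will reveal.

Start by measuring splenic precursor frequency in a few spare recipients, and vaccinate 24 hours after transfer. For the main protein arm, dilute 10 μg into 100 μL of PBS, add 100 μL of adjuvant, and allow at least 25 minutes of mixing. Inject the whole 200 μL into the lower right abdomen, holding a 26–27G needle at about 30°. Give the route controls the same protein dose in the thighs. The mRNA arm gets 10 μg in 100 μL total, also in the thighs. Keep all muscle injections within your approved volumes.

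Take spleens from the intraperitoneal animals and inguinal nodes from the rest. Keep day 13 for the comparison, adding day 8 for early protein priming and day 42 for persistence. Report what percentage of germinal center B cells are donor-derived, and check that they bind F but not an epitope-knockout probe.

If the spleens contain specific donor germinal center cells, your protein can prime, whatever happens in the thigh group. If they do not, check epitope-specific serum IgG and an intraperitoneal positive control at around 100 precursors per million before stopping production. Host germinal centers cannot substitute for those checks. Finally, a larger mRNA response would favor that whole regimen, since route, tissue, effective dose and antigen presentation differ together.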